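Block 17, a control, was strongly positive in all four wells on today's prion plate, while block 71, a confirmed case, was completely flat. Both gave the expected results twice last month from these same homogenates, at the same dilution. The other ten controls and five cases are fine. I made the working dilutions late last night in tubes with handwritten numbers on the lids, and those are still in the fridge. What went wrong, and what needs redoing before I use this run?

You almost certainly swapped 17 and 71, either when making the dilutions or when loading. The numbers are easily transposed or misread on a lid, and a clean reciprocal reversal fits that far better than contamination or assay failure.

Look at the tubes in the fridge and compare their labels and rack positions with your plate map. That may reveal the mistake, but correct-looking labels won't exclude pipetting from the wrong stock.

Make fresh dilutions of both from the original homogenates, with only one stock out at a time, and run them in quadruplicate beside last night's two tubes and your usual controls. If the fresh ones behave and the old ones are reversed, the swap happened during dilution. If both pairs behave, it happened at loading or in the plate map. In the unlikely event that the fresh ones are also reversed, check the stock labels and return to the blocks for new scrolls.

The other ten controls and five cases can stand once the repeat confirms the swap, so you needn't redo the whole plate. Exclude today's values for 17 and 71 rather than relabelling them, use the repeat results, and record why. If 17 is a required acceptance control, follow your procedure for that deviation.

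Next time, write 017 and 071 on both lid and side, or use printed labels.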